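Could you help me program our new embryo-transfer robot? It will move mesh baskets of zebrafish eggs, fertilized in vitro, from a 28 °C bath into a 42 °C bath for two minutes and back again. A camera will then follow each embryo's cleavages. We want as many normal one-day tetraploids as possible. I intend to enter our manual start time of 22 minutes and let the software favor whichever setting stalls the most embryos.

Change what the software rewards to normal one-day tetraploids per egg loaded. A stall doesn't guarantee health: shocks at 12 minutes, for instance, cause mostly one-cell stalls that survive poorly.

Your robot delivers the same heat as a manual transfer, so the same narrow peak in tolerance applies. Of embryos that stall and resume regular cleavage, more look normal the next day when heating begins at 18 minutes. Even 20 is poorly tolerated.

Start the robot's clock at fertilization, and allow for arm travel so that programmed times mean immersion times. For each of several clutches, load six equal, counted baskets and assign them to 12, 16, 18, 20, 22 and 24 minutes. Retain both one-cell and two-cell stalls. Reject embryos that never stall, cleave irregularly or have acellular patches. Score at one day and confirm ploidy on chromosome spreads.

Keep rejects in the denominator, since nobody can yet promise that the advantage survives those losses. Save 18 minutes, or a time close by, as the default if it beats 22 per egg loaded. If it doesn't, leave 22 programmed.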